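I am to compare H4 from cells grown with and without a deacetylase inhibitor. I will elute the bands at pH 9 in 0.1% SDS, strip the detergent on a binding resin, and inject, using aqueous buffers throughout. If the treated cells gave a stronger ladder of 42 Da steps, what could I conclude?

A family of peaks after several handling steps makes me ask whether the handling made them. Procedures can invent variety, as when PCR pairs long and short strands into hybrids resembling new isoforms.

Basic histone eluates do have such a problem: acetone precipitation gives +98 Da satellites, probably through its condensation products, and can leave H1 undetectable. That is why trichloroacetic acid is preferred for precipitating them. But those satellites require acetone, and my protein never meets any.

I can therefore keep the workflow and interpret it normally. Steps of 42 Da that strengthen with this inhibitor would indicate increased H4 acetylation, and I would locate the sites from the fragment spectra as usual.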